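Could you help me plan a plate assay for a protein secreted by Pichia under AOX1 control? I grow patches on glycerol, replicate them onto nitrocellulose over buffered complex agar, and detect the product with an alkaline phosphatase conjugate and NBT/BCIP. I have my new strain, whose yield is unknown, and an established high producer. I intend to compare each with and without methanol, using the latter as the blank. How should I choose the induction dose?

Change the blank to an empty-vector strain. A high producer can stain as darkly with no added methanol as with 1%. The likely reason is that leaving glycerol partly derepresses AOX1, the membrane collects protein for hours, and the amplified stain saturates. Trying ever smaller methanol doses will not recover contrast if zero already looks maximal.

1. Replicate your new strain, the high producer and the empty-vector strain across 0–1% methanol. A suitable series is 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1%. Incubate the methanol-free plates separately to exclude vapor.
2. Wash all cells off before immunostaining, because their own phosphatases convert NBT/BCIP.
3. Develop every membrane for a given antigen for the same time, and set that time separately for each antigen. Watch closely, since color can appear within 30 seconds.
4. Read the controls first. Expect a pale empty-vector patch and a high producer that is dark throughout. If both stain, investigate endogenous phosphatase or nonspecific antibody binding.
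5. Choose the dose from your new strain's own response. If it secretes weakly, look for staining to rise over roughly 0.05–0.2%, making 0.2–0.3% a reasonable working dose.
6. If you need to demonstrate dose dependence, use a weak secretor or measure diluted culture supernatants. Shorter incubation or a repressing glucose plate might give contrast with a high producer, but pilot either first.
7. Wherever patches look equal, compare serial dilutions of supernatants from density-matched cultures by Western blot before calling their expression equal.

The evidence for full staining without methanol is thin, the mechanism is untested, and vapor may contribute. Your separately incubated plates will show whether it happens in your hands. Do not extend this expectation to liquid yields, minimal media or plates containing a repressing carbon source.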